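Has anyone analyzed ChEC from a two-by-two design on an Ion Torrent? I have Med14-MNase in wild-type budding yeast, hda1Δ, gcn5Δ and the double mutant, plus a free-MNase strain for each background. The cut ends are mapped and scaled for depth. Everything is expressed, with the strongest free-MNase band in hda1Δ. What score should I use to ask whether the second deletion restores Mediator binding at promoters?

Best answer: Score each gene against its own transcription end site, which is accessible but should lack Mediator. Within every library, take log2(cuts in the 500 bp upstream of the start site / cuts in the 500 bp centered on the end site), then compare gene sets across your four backgrounds. Both windows received the same digestion. Your free MNase varies with genotype, so dividing by it could manufacture a loss or a rescue despite depth scaling. Give it the same score separately, as a negative control that should stay low and level.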